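Conditional knockouts are supposed to show what a cell type does without a particular gene. With the Htr3A-Cre driver in mouse interneurons, however, many cells marked for NMDA receptor deletion retain receptor currents. The reason is unknown, but pooling the cells makes the receptor seem less important than it is.

Users of mouse T-cell isolation kits face a related problem. The kits remove natural killer cells through markers that immature ones lack. These stay behind, divide in the stimulated cultures, and contribute to the readout. Either way, something believed to be gone is still at work.

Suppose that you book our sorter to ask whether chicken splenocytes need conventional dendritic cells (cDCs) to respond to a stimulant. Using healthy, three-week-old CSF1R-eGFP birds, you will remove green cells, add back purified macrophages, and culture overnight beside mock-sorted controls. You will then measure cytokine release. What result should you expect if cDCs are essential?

Before predicting no response, consider that removal depends on every target carrying one tag. Untagged members stay and may do the work of those removed. Nonfluorescent cDCs would pass into your cultures much as immature killer cells pass the kit, and could preserve function as the escaping neurons do. A response might therefore persist, leading you to dismiss cDCs wrongly. Its size can't be predicted from cell numbers alone.

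Expect about a fifth of the cDCs to remain. In this line, that share is eGFP-negative or low despite having as much surface CSF1R as the rest, and the cause has not been identified. We advise staining FLT3 and XCR1, plotting them for all live singlets, and removing the entire FLT3-high XCR1-positive cluster. Stain the mock-sorted controls identically, and bring a fluorescence-minus-one control for XCR1. Count residual cDCs with the same gates after sorting, and consult eGFP only to describe the cells you have already identified.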